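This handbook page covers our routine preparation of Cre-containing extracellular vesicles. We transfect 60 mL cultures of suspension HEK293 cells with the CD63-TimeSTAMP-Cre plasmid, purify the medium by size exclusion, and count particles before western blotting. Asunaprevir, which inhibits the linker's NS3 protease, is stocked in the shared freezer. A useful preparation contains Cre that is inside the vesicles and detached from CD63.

1. Grow production cultures without asunaprevir. Cleavage appears slow enough to permit loading, whereas drug-treated cultures yield vesicles that remain almost wholly uncleaved after washing and warming.
2. Collect at about 48 hours, purify, and use or freeze. Further incubation releases no extra Cre.
3. Compare the 38 kDa free Cre band at equal particle numbers. Evidence is limited, so check one aliquot again after 24 hours at 37 °C.
4. Remake weak batches, preferably with a DnaB mini-intein linker (C1A, S155D), because it tends to supply more free cargo.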